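Glance at two yeast strains thriving on a selective plate, and you might decide that both process the required gene's RNA equally well. Measure the resulting protein, and one may have far less. Cells need so little of it that colonies appear across a wide range of splicing efficiencies.

Trypanosome parasites offer the same false reassurance. In their bloodstream form, they grow normally with only a remnant of the enzyme that keeps their mitochondrion electrically charged, evidently having plenty to spare. In either organism, success tells you that a minimum was met, and little about the margin.

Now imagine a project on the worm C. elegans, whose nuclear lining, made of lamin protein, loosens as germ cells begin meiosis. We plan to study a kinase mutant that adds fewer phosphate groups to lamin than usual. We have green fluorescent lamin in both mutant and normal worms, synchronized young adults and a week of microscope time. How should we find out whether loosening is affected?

"Fewer" means that some activity survives, and a test with a low bar may not register the shortfall. The conventional test asks whether detergent can wash lamin away. Washing out is this experiment's equivalent of growing, and the remaining phosphates may be enough for it, just as a remnant of enzyme serves the parasite. The mutant could be pronounced normal by mistake.

The evidence comes from few mutants, but detergent can indeed miss partial defects that show in untreated tissue, where lamin normally shifts from the nuclear rim to the interior at meiotic entry. Unextracted gonads should therefore provide a main result of their own. Take a confocal slice through each nucleus's middle, subtract background, and divide rim brightness by interior brightness. Then, gonad by gonad, divide the early meiotic average by the average for mitotic nuclei. Normal worms should score below 1, and mutants consistently closer to 1 have a defect, however readily their lamin washes away.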